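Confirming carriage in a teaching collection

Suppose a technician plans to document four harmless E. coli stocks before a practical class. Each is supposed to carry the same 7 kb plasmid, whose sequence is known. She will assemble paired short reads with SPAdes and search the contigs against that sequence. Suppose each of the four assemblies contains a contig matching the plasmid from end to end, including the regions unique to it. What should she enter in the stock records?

She should enter all four stocks as carriers. The ordinary contig search answers her question.

The difficulty with assembly-based screening arises when a search comes back empty. In E. coli Illumina data, SPAdes can leave a whole plasmid out of both the contigs and the assembly graph, although the reads are sufficient to rebuild it. An isolate without a match therefore stays unresolved until its reads have been examined.

Here every stock has a full-length match, so the plasmid has evidently survived culture, DNA preparation and assembly. Whatever makes plasmids disappear from other assemblies has not removed this one, and that kind of loss does not undermine a positive call. The matches also take in the regions unique to the plasmid, so they cannot be explained by an insertion sequence or another element shared with the chromosome.

For each stock, she notes the matching contig, its percentage identity and the fraction of the reference covered. She then marks the plasmid as present and releases the four stocks for the class.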